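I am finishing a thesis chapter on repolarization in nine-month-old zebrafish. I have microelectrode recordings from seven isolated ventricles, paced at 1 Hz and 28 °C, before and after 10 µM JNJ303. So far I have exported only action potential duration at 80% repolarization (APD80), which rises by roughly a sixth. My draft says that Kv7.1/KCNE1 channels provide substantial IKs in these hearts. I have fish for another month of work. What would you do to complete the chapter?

Change that sentence first. Half-blocking zebrafish Kv7.1/KCNE1 takes more than 100 µM JNJ303, so your dose probably works through something else. For now, write that JNJ303 prolonged APD80 and that the effect cannot be assigned to IKs. Avoid even "consistent with IKs", and drop the KCNE1 claim.

1. Reopen your traces and measure APD25, APD50, APD80 and APD90 over about ten beats. You need baseline and 10, 20 and 30 minutes of exposure, plus vehicle hearts at matching times, because drift can resemble a modest response.
2. Find APD80 − APD25, in milliseconds, for every ventricle. This is the most useful thing your existing data can give you. Losing IKs should slow phase 3 and widen the gap. If both durations rise by the same number of milliseconds, the delay arose early.
3. See whether APD25/APD80 drops, as it should when either IKs or IKr is inhibited.
4. Spend most of your remaining fish on repolarization reserve. Give 10 µM E4031 for 30 minutes, verify a steady new baseline, and introduce JNJ303 without withdrawing E4031. With IKr gone, an IKs effect should be larger. Run 100 µM chromanol 293B with and without E4031 as a comparator, since it does block the fish channel. Its small effect should about double, whereas I would expect no gain with JNJ303.
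5. Arrange oocyte voltage clamp of both drugs on zebrafish Kv7.1, with and without zebrafish KCNE1. Both forms matter because the heart's channels may mostly lack the subunit.

Claim IKs for a drug only if the waveform, reserve and oocyte findings line up. If JNJ303 delays early repolarization and spares phase 3, write that this points to another target. That target is unknown, and increased calcium current is only an untested idea.

The evidence behind these expectations is thin, so give confidence intervals to show how large a phase 3 change you might have missed. Do not extend your conclusion to embryos or adrenergic stimulation.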